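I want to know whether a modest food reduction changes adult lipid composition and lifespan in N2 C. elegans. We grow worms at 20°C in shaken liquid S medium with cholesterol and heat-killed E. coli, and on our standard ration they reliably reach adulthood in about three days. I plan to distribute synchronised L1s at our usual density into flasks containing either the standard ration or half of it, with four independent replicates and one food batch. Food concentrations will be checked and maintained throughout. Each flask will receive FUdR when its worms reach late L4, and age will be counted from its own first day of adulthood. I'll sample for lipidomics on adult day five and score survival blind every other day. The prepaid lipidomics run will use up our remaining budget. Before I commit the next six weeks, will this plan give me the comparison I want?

Your worms would start eating less as L1s, so the ration has their whole development to act on before you measure anything. A simple delay is covered, because you time FUdR and adult age from each flask's own progress. One batch of dead bacteria, kept at the intended concentrations, also removes most worry about the diets drifting. But timing by flask works only if the worms within it develop together.

Would they on half the food? Young larvae choose between reproductive growth and dauer by weighing food against the pheromone that signals crowding. You would halve the food while keeping the density, in liquid where pheromone accumulates, using heat-killed bacteria that are already a relatively poor diet. Growing at 20°C helps, but reliable development on the standard ration doesn't tell you how close you are to the threshold. Some restricted larvae could enter dauer or lag well behind while the rest mature.

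You would then add FUdR when the leading worms reached late L4, disrupting the development of younger ones. Your day-five sample could mix adults with stunted animals and dauers, which have distinctive fat stores. Survival would be distorted if you counted those animals, and would describe a selected subset if you excluded them. All four replicates could agree closely on a difference that you would mistake for an adult response to food. Even without dauers, underfed larvae can become smaller adults with different reserves.

I can't tell how much of this would happen at your density, but you have only one lipidomics run, and your question about adults doesn't require restricting larvae. I would raise all the worms in each replicate on the standard ration and add FUdR at late L4. On the first day of adulthood, when dauer entry is no longer possible, wash them and divide them at equal density between full and half rations, keeping FUdR the same. With that change, run the sampling and blind scoring as you planned.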